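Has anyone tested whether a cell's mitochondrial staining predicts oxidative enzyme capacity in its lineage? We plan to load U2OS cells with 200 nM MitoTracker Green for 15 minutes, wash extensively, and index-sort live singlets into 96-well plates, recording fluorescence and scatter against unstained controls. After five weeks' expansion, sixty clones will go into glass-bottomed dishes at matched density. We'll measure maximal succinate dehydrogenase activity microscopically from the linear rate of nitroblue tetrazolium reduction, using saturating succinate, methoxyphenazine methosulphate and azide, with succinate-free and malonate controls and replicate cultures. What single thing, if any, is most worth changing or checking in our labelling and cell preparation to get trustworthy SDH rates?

I don't know of a direct test of that lineage relationship, but the reliability of your rates depends on what else could differ between clones from bright and dim founders when you assay them.

Bright founders carry more MitoTracker Green, which reacts with mitochondrial thiols and could perturb respiration. However, expansion to even a hundred thousand cells dilutes the original label a hundred-thousand-fold, before any protein turnover. Residual dye cannot plausibly inhibit SDH or contribute absorbance five weeks later. Early toxicity could affect which founders survive, but that would narrow the range you sample without corrupting the survivors' rates.

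Bright founders may also be larger or later in the cell cycle. That concerns the meaning of your predictor, and your indexed scatter lets you account roughly for size. At the assay, matched density limits differences due to crowding, while replicate cultures reveal preparation noise. The succinate-free and malonate controls address clonal differences in nonspecific reduction, and methoxyphenazine methosulphate with azide makes the signal largely independent of the downstream respiratory chain.

What remains is reagent access, since you don't say how the cells will be opened. Succinate crosses intact plasma membranes poorly, so a saturating concentration in the dish need not be saturating at the enzyme. In untreated cells, a leakier clone could appear to have more SDH. An entry-limited reaction could still be linear, succinate-dependent and malonate-sensitive, so it would pass your controls. The freezing, drying or mild detergent step normally used in SDH cytochemistry removes this barrier.

I would therefore leave the labelling alone and, if your protocol already includes such a step, go ahead as planned. If you intended to assay intact cells, the one change is to permeabilise every dish identically, because you otherwise risk ranking the clones partly by membrane permeability.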